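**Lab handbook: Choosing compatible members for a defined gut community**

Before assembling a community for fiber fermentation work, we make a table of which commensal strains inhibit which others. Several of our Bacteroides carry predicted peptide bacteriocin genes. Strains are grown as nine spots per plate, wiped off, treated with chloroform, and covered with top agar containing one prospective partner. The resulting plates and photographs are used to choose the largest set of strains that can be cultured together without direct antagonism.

Enter an inhibitory pair in the table only after confirming who made the inhibitor. Poorly diffusing peptides can apparently ride along with the top agar and clear distant parts of the lawn. Reading by grid position can thus exclude a harmless member and admit its antagonistic neighbor.

1. **Draw around spots before wiping, and mark the pour's origin and direction.** These landmarks let you trace clearing later. Pour the same way each time and minimize swirling, which could spread material further.
2. **Survey the full lawn.** Log cleared footprints, attached streaks, and free patches separately. All may be real activity, even without a halo.
3. **Leave doubtful sources open.** Trace streaks toward candidates, but mark any footprint they run across as unresolved. Do the same for footprints touched by patches, because proximity does not establish origin.
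4. **Repeat with one producer per plate.** This is the decisive step, as no safe separation is known. Test all nine if the source is unclear, and include a producer-free plate to reveal overlay faults.
5. **Pour a replicate from a different edge.** Transport is inferred from sparse evidence. Streaks that change course with the flow support it, while similar gaps without a producer suggest a technical defect.
6. **Record recurring inhibition as positive, whatever its shape.** Retain positives that inhibit their own lawn, since these peptide producers can do that.
7. **Measure strength separately if needed.** Place about 5 µl of each serial peptide dilution on a hardened overlay, with a solvent control because even mild acid can inhibit. Streak size partly reflects the pour.
8. **Select members from the confirmed table.** Choose the largest set with no inhibitory or unresolved pairs between members, then check it in coculture, where nutrient competition also matters.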